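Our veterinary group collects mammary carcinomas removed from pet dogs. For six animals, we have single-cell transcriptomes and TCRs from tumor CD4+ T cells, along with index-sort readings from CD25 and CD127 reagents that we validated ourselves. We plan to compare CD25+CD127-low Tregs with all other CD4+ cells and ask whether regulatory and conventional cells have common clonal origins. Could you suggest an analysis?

Human breast tumors can contain CD25+CD127+ cells that look transcriptionally like activated Tregs and participate in much of the clone sharing with them. If dogs are similar, your comparison would count that sharing as a link to conventional cells. The human evidence is slim, so treat this as something to test in your animals.

Divide each dog's cells into CD25-negative, CD25+CD127-low and CD25+CD127+ groups. Ask whether the third resembles the second in FOXP3, CCR8, LAYN and CTLA4, after checking that these genes are properly annotated in your reference. Abundant CD40LG, TCF7 and ANXA1 without those genes would support a conventional label. Confirm that your CD127-low gate expresses the Treg program too.

Next, calculate Morisita–Horn similarity for every pair within each dog as 2Σuv / (Σu² + Σv²), where u and v are clone frequencies. List clones spanning all three groups, and total the Treg frequencies of clones shared with each other group. Check rare matches against sort impurity, and pool only to show how the answer changes. Shared receptors cannot reveal which population arose first.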